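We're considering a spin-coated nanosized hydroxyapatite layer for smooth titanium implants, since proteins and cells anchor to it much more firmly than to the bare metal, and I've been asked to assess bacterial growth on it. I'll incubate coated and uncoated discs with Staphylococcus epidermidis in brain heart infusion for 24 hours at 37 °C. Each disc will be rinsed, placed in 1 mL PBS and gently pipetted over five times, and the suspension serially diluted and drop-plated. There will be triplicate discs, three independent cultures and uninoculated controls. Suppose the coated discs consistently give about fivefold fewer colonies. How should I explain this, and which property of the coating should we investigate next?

Your colony count reflects how many bacteria were on the disc multiplied by the fraction you managed to remove. The rinse discards loose cells, and five gentle passes of PBS then release only part of what remains. PBS does little to disrupt S. epidermidis biofilm or its attachment, so the comparison depends on both surfaces letting go equally well.

That is doubtful for a coating chosen because proteins and cells grip it more firmly. Hydroxyapatite will adsorb peptides and proteins from the broth, and it offers a fine texture and calcium sites that can bind bacterial teichoic acids. Releasing 50% from smooth titanium and 10% from the coating would give your entire fivefold difference with identical populations. A gap of that size is quite plausible, and it would repeat in every culture without showing in the uninoculated controls.

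The coating could instead be inhibiting growth through dissolved ions or processing residues. However, undoped hydroxyapatite is sparingly soluble near neutral pH and is not appreciably antibacterial. Even as the culture acidifies, a thin layer would mostly release harmless calcium and phosphate, so an 80% reduction by this route is unlikely.

I would report the result as fewer bacteria recovered, most likely because more stayed attached to the coating. The true burden could be equal or higher, which matters for an implant. The property to investigate next is therefore bacterial retention, before any antibacterial mechanism. Examine both kinds of disc before and after pipetting by live/dead confocal microscopy or electron microscopy, using sterile coated discs to check background. Then repeat the counts with vortexing and bath sonication, confirming that this preserves viability and clears both surfaces. If the gap closes or reverses, it came from recovery. Only if it persists with both surfaces cleared should you credit the coating with reducing colonisation.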